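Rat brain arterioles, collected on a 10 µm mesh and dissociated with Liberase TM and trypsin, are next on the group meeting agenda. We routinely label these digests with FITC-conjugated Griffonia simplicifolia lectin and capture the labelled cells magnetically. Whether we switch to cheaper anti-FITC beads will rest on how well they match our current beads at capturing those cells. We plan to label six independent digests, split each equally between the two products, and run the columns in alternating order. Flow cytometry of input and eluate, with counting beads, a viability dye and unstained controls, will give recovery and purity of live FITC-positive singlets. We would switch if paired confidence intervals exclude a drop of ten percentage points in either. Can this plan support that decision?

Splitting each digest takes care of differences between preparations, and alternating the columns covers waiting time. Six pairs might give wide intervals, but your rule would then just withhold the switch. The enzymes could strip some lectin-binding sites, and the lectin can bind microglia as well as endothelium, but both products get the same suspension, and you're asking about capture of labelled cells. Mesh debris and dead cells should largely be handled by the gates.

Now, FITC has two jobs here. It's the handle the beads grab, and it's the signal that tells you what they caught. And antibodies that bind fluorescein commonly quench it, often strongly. But that applies to the dye molecules actually held by an antibody, so I should ask how much of a cell's label that would be. You're staining plentiful surface sugars with a lectin and then adding particles, which are bulky and don't need to cover the cell to hold it on a column. Plenty of FITC should stay free. Reading purity straight from the FITC channel is normal practice after this kind of capture, and a somewhat dimmer positive cell still counts as one positive cell.

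You also aren't working blind. You'll have the input, both eluates and unstained cells for each digest, so if one product did push the peak down into background, you'd see it while setting your usual gates. I don't see a reason to build a second stain around that.

As for which cells these are, results vary from lab to lab, and in rat arterioles they could well be smooth muscle. Check that before you call them any particular cell type. It can't favour either bead, since each gets half of the same labelled digest.

So yes, go ahead with your six splits, and switch if the intervals exclude a ten-point loss for both recovery and purity.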